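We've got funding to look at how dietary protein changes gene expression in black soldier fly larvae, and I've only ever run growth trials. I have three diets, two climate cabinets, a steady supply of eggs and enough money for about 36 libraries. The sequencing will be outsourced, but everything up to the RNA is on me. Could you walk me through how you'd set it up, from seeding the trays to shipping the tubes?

I'd run three diets with six trays each and sample at two stages, giving 36 libraries, each from one pool of larvae. The tray is your replicate. Put three trays of every diet in each cabinet and rotate positions daily. If only one stage matters, use six trays per diet in each of two runs from separate egg batches.

Mix hatchlings from several clutches laid within a day and rear them on a common starter feed for five days. Randomly allocate about 200 per tray, at 27 °C and 60 to 70% humidity. Match the diets for energy as closely as you can, and keep moisture (about 70%), depth and ration equal. Log substrate temperature too, as trays heat themselves.

Sample after 48 hours for the early response, and again in the late feeding stage, before larvae darken. Protein changes development rate, so match that second harvest by stage, or you'll largely measure maturity. A small pilot will give you the timing and larvae to practise extractions on. Keep your usual growth measurements throughout.

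At the same hour each time, take ten larvae per tray, rinse, blot, weigh and snap freeze in liquid nitrogen. Take a backup pool and store both at minus 80 °C. Whole larvae suit a first survey, while dissected midgut or fat body is better for questions about digestion or storage.

Grind each pool under liquid nitrogen and extract 30 to 50 mg of powder in 1 ml of TRIzol. Spin and remove the fat layer before adding chloroform, then finish with a column cleanup and DNase. Mix diets, stages and cabinets within each extraction batch. Aim for at least 1 µg at 50 ng/µl by Qubit, with 260/280 near 2. Warn the provider that insect 28S rRNA often splits, making RIN unreliable.

Order stranded poly(A) libraries, prepared together, at 20 to 30 million read pairs each. Keep half of each RNA and ship the rest on plenty of dry ice on a Monday.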